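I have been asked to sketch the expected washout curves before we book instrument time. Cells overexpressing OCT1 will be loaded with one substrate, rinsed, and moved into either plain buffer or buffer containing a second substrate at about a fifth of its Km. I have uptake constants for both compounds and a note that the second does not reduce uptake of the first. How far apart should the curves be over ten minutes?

My first instinct is to scale trans-stimulation by S/(Km + S) and draw slightly faster washout. But the second substrate can inhibit efflux, possibly by accumulating inside, and roughly double retention within two minutes. Neither low outside occupancy nor uninhibited uptake rules that out. I will check whether it actually raises probe uptake, and if so, provisionally draw its curve about twofold above buffer. That size rests on one pair, so I will measure treated-to-buffer retention at zero, 30 seconds, and 2, 5 and 10 minutes, alongside empty-vector controls.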